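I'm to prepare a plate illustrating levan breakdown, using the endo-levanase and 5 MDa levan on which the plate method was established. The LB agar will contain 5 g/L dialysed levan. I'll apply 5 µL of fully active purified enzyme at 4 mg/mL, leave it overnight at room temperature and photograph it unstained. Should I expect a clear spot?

I'm counting on a visible effect that takes more than the underlying reaction. That arrangement can hide positives whenever the additional condition goes unmet, much as an NMR contact map omits a real sugar contact whose signal broadens too far.

For levan, the condition is probably that digestion continues through the longer fragments. Around expressing E. coli, the agar can simply get cloudier, so someone waiting for clearing would miss the activity.

Will my spot fall short like that? Five microlitres at 4 mg/mL is 20 µg of purified enzyme. With this enzyme, this levan and this incubation, that amount gives a clear centre, with the turbidity at its border. The condition is met.

So yes, I expect a clear spot. I'll set up the plate as planned and photograph the clearing in the morning.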